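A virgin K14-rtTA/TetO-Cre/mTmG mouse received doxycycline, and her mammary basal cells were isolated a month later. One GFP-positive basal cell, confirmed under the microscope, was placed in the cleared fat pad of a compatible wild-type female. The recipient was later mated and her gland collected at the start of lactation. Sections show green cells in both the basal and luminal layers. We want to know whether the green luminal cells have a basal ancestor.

Start from the ways a luminal cell can become green. It can inherit the label from a basal cell, inherit it from a luminal cell marked during the pulse, or belong to a luminal lineage that recombined without doxycycline. Call these contributions B, P and L. The observed count is G = B + P + L.

In an intact K14-rtTA/TetO-Cre gland, pregnancy can make L large enough to explain all the small luminal clones, even when virgin labeling is strictly basal. There, one estimates L from never-induced mice of the same genotype, stage and parity, and only G − L can suggest basal origin.

L requires cells carrying an unrecombined reporter. Here the wild-type host has no reporter, and the graft began as one cell that was already green. Later Cre activity cannot label any unrelated cell, so L = 0. That sole founder was basal, so P = 0 as well.

Therefore G = B. Confirm luminal identity with K8 staining and score the cells as basal descendants, with no subtraction. This shows what a basal cell can do after transplantation, which may differ from its fate in an undisturbed gland.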